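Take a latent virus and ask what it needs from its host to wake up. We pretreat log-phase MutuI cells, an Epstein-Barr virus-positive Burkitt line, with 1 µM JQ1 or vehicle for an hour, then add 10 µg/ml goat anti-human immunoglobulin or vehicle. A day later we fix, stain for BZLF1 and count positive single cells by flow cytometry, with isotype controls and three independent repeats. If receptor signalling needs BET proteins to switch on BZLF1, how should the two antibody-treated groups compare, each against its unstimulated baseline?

The signal begins when antibody cross-links surface immunoglobulin, activating the BZLF1 promoter. The transcript becomes a nuclear protein, which fixation retains and permeabilisation makes accessible. Because BZLF1 is immediate-early, its appearance does not require viral DNA replication, so a later block would not erase it.

Positive cells could next be lost through death, washing or exclusion of antibody-induced clumps by the singlet gate. Both stimulated groups share the clumping, although JQ1 could add stress by lowering MYC. To mimic strong inhibition, however, JQ1 would have to remove most induced cells selectively. Over one day, slowed growth is likelier, and cell recovery and viability would expose major losses. At staining, residual goat antibody could bind a cross-reactive detection reagent, but this should be minor and visible in the stimulated isotype controls. Finally, dim cells fall below the gate, so the count measures how many cells reach detectable expression.

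If receptor signalling needs BET proteins, anti-immunoglobulin should raise the BZLF1-positive percentage clearly above the vehicle baseline, whereas JQ1 plus antibody should stay near the JQ1-only baseline or rise much less. That would support a BET requirement at or before BZLF1 expression, without distinguishing action at the viral promoter from effects on host signalling genes.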